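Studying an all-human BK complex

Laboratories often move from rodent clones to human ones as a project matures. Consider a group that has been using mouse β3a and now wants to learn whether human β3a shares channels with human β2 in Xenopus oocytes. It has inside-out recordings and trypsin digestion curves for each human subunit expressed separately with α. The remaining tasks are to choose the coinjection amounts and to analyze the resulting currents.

Equal amounts seem natural, but expression alone does not predict incorporation under competition. Mouse β3a expresses well and inactivates two to three times faster than human β2, yet their equimolar mixture behaves essentially like β2. That pair requires a 4- to 24-fold β3a excess.

The human pair needs its own titration. With β2:α near 1:1, begin with β3a:β2 ratios, R, of 1, 4, 8, 12 and 24, and adjust the range until currents fall between the controls. Keep the stocks and oocyte batch constant so that one bias factor, s, applies. The effective β2 fraction is then p = s/(s + R). Borrow neither s nor kinetics from the mouse subunit, since human β3a inactivates more slowly and less completely.

The control digestion time constants, τ2 and τ3, must be distinct. At digestion time t, let a = exp(−t/τ2) and b = exp(−t/τ3). Steady current, normalized to its fully digested value, follows [1 − pa − (1 − p)b]^4 for random mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Fit each expression across all ratios with only s free, and inspect every ratio's residuals. A better mixing fit supports coassembly without proving independence.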